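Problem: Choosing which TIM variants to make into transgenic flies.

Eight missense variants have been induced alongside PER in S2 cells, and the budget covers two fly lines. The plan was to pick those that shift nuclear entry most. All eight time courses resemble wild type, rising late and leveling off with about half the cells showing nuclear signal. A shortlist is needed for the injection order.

Possible cause: The subline may have too little importin α1, holding every variant to the same slow rate. This supply does not seem to limit period in flies, so you could discard useful alleles.

Action: Hold the order and test wild-type PER/TIM with full-length importin α1 versus empty vector. If entry becomes earlier or more complete, rescreen the variants at one fixed importin dose. Retain unsupplemented partners, since excess may hide subtle defects. Choose candidates by both onset and plateau, then examine their timing in pacemaker neurons.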